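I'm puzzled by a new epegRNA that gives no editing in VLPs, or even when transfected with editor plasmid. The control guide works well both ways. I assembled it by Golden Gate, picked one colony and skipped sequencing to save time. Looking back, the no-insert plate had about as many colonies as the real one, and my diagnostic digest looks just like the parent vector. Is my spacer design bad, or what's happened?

You have almost certainly picked the parent vector, so your spacer probably hasn't been tested yet. Equal colony numbers on the no-insert plate indicate heavy background, the digest matches the parent, and the working control clears your editor and delivery.

Send that miniprep for sequencing today, since a small insert can be hard to see by digest. Meanwhile, screen eight to twelve more colonies by PCR, using one vector primer and one insert oligo, with parent plasmid as the negative control. If your vector has an RFP dropout, pick the non-red colonies. One correct clone is all you need.

If none is positive, repeat the assembly with these causes in mind, likeliest first:

1. The vector wasn't fully cut. Confirm that you have the right Type IIS enzyme, use a fresh tube and check cutting on a gel. Finish the assembly with an extra digestion to remove surviving parent, provided the finished construct has no sites for that enzyme.
2. The inserts couldn't ligate. Check every overhang in a simulated assembly, then reanneal the oligos by heating to 95°C and cooling slowly. Phosphorylate them, including the scaffold, because junctions between inserts need 5′ phosphates.
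3. The reaction was inefficient. Use fresh ligase buffer, since its ATP deteriorates with repeated thawing, and about 50 ng of vector with a two- to threefold molar excess of each insert. Run about 30 cycles of five minutes each at the enzyme's cutting temperature and 16°C.

You want far more colonies on the real plate than on the no-insert plate. If background persists, gel-purify the cut backbone, or order the whole epegRNA as one fragment to simplify assembly.

Sequence two or three candidates across the entire cassette, then test a correct one by transfection before making VLPs. Only if that fails would I revisit the design, starting with whether the spacer and PAM match your cell line.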